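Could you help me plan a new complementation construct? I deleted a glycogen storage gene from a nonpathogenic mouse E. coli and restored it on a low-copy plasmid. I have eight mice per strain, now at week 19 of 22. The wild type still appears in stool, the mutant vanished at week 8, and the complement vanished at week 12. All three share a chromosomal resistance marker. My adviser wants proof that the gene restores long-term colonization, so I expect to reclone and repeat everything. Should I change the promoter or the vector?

Hold off on both until you have looked inside these mice. Your construct only partly restores shedding, but it may already restore colonization. Strains absent from stool for two to three months can persist at ten to a hundred times the fecal limit, and a complement can resemble the wild type internally. The evidence is from one strain background, so check yours as follows.

1. Keep every mouse until week 22, especially those with negative stool. Collect a final pellet just before necropsy.
2. Recover contents separately from the proximal small intestine, ileum, cecum and colon, changing instruments between them. Pooling could conceal a regional defect.
3. Weigh, homogenize and dilute each sample, and plate it on the selective agar you use for stool.
4. Calculate CFU/g = colonies × dilution factor × suspension volume ÷ (plated volume × sample mass). Enter one colony to find each detection limit, which will be higher for scant samples.
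5. Pair each mouse's pellet and segment counts. Where only the segments are positive, confirm colony identity and record carriage without detectable shedding. If all segments are blank, report the strain as undetected at those sites and limits.
6. Also plate with selection for the chromosomal marker alone, and test those colonies for the plasmid. Otherwise, plasmid loss could pass for loss of the bacteria.
7. Compare strains within each segment using Kruskal–Wallis and Dunn's tests, and report loads and fractions positive. Examine the size and spread of differences, since nonsignificance does not prove equivalence.
8. Judge rescue separately for shedding duration, intestinal load and regional distribution.

If the complement approaches the wild type in segments where the mutant falls short, keep the construct and report internal rescue with partial rescue of shedding. If it shares the mutant's internal defect or has lost its plasmid, you have a reason to rebuild.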